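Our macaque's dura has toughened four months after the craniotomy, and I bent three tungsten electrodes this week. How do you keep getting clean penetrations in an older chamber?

Thin the dura. At four months, you're probably hitting fibrous granulation tissue on top of it. Under anesthesia with analgesia, arranged with your vet, peel this away under a microscope using fine forceps and a small curette, stopping at the smooth, pearly dura. Allow a couple of days' recovery and repeat every two to four weeks.

If electrodes still bend, use a sharp 23 to 25 gauge guide tube set to just pierce the dura. For superficial cortex, rest a blunt guide on the surface and use stiffer, 250 micron glass-coated tungsten. Enter perpendicularly, with little unsupported shaft.

Flush with sterile saline at least three times weekly, and ask about topical 5-fluorouracil if regrowth is fast. Have any cloudy or smelly discharge cultured before scraping, since infection drives thickening.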